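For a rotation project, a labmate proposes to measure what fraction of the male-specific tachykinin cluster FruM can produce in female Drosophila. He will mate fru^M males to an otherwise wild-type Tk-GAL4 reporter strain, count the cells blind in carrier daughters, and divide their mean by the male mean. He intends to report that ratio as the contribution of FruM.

The number of these cells labeled in a fru^M female depends on her other fru allele. Over wild type, the set is incomplete. Over the fru^4-40 deficiency, it reaches the male level of about five to six per hemibrain. His ratio will therefore be too low, however carefully he counts. The cause is unknown, and the uncounted cells could be either absent or faint.

He should introduce the deficiency into the reporter strain, recombining third-chromosome inserts where necessary, and calculate separate ratios for fru^M/fru^4-40 and fru^M/+ females. Females without fru^M provide the baseline, while +/+, +/fru^4-40 and fru^M/fru^4-40 males expose effects of the alleles.

Every group needs the same labeling tools, with cells identified by position and projections. Should he add a recombinase, Otd-nls:FLPo works. The fru^FLP knock-in would change the genotype under test, and the little evidence available says it is hypomorphic. Extending the project to other clusters would mean checking both female genotypes against males again.

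I recommend going ahead with the fru^M/fru^4-40 ratio as the main result.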